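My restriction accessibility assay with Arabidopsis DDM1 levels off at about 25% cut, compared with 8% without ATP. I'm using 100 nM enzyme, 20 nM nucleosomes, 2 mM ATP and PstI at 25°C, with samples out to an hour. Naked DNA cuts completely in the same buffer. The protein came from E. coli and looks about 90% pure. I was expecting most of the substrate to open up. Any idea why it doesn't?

My best bet is that DDM1 loses activity during the incubation. With PstI present throughout, even slow remodeling should keep adding cut product. Split a reaction at the plateau and add fresh DDM1, fresh Mg-ATP, more PstI or buffer, then follow each for 30 minutes.

If DDM1 restarts it, try 0.1 mg/ml BSA, 5 to 10% glycerol and fresh DTT, and titrate to 500 nM. Gel filtration is worthwhile too, since 90% pure protein can still be largely aggregated.

If ATP helps, add phosphoenolpyruvate and pyruvate kinase, as contaminating E. coli ATPases can drain it. Keep magnesium about 3 mM above ATP. If PstI helps, use more from the start, around 2 U/µl.

If nothing helps, suspect the substrate, because sliding may not move the site clear of the octamer. Try 60 to 80 bp of flanking DNA with the site about 20 bp inside the edge that sliding should uncover. A native sliding gel will reveal movement that PstI misses. If you added PstI after stopping remodeling, include it throughout, since 25% could simply be the fraction exposed at equilibrium.

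Should activity stay weak, try deleting the autoinhibitory N-terminal region, roughly the first 130 residues. Your ATP-dependent signal suggests the enzyme works, and borrowed Chd1 or SNF2H would show how far this substrate can open.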